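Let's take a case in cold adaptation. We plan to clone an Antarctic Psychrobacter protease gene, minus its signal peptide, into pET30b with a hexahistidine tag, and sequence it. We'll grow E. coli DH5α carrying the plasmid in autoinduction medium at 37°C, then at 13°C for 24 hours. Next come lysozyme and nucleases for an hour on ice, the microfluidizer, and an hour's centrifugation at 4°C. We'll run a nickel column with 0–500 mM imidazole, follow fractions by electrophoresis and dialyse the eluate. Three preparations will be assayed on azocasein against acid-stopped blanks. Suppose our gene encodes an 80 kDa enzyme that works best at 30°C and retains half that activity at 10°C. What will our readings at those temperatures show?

Before predicting activity, we need to follow how the enzyme gets made. In pET30b, our gene sits behind a T7 promoter, which E. coli's own RNA polymerase does not recognise. Expression strains such as BL21(DE3) carry a chromosomal gene for T7 RNA polymerase, and autoinduction works because lactose switches that gene on once glucose runs out. DH5α has no such gene. It will maintain the plasmid, and our sequencing can be perfect, but neither lactose nor a day at 13°C will produce meaningful expression.

We might wonder whether a foreign host would clip the protease, leaving us to assay a fragment. That would require the protein to be made in the first place, so it cannot decide this result. Stray transcription from elsewhere on the plasmid might yield a trace, but that is very unlikely to register on azocasein.

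The cells will grow and lyse normally, and the nickel column will collect a few host proteins that happen to bind metal. Our gels should show no convincing product at 80 kDa, and any faint band nearby is more likely to be a contaminant. In the assay, the azocasein will remain essentially intact and precipitate in acid, leaving about as little colour in the supernatant as in the blanks. All three preparations will agree because they share the same host.

To see the enzyme's real behaviour, we should move the verified plasmid into BL21(DE3), confirm a soluble, full-length tagged product, and process an empty-vector control alongside it. With active enzyme assayed in the linear range, we would then expect the blank-corrected signal at 10°C to be about half that at 30°C.

As planned, however, our readings will be at or near the blank at both temperatures, and will tell us nothing about cold adaptation.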